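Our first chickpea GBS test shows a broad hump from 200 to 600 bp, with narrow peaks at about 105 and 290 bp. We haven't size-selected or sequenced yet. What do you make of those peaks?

The 105 bp peak is most likely adapter or primer dimer, and the 290 bp peak is probably an abundant restriction fragment from a repeat or chloroplast DNA. The 200 to 600 bp hump is what you want, so this is a promising first test.

1. Remove the 105 bp peak, because dimers carrying both adapter ends cluster efficiently and waste reads. Do a 0.8x bead cleanup and rerun the trace, aiming for under about 0.5% dimer. If it survives a second cleanup, gel-select 200 to 600 bp. For the next prep, try half and a quarter of your adapter amount, and keep the lowest that gives a good yield.

2. Leave the 290 bp peak unless it dominates the library. Such spikes are common in plant GBS, and a tall, narrow one may hold little DNA, so judge it by area. If it is a large share, compare another enzyme before scaling up.

To confirm both, take a water blank through the whole prep. Dimer should appear in the blank, while a chickpea fragment should appear only with DNA. A 290 bp peak in the blank would suggest contamination and call for fresh reagents.

Once the pool is clean, quantify it by qPCR and run a small sequencing pilot. Mapping to the nuclear and chloroplast references will show how many reads that spike costs you.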